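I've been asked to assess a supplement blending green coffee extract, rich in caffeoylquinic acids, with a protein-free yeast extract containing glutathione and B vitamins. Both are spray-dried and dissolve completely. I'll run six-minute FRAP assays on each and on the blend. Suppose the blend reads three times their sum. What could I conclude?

I'd be inferring cooperation in the body from cooperation in a reagent. But an indicator reaction creates its own intermediates, and ingredients can interact through those in ways peculiar to the test.

The coffee supplies phenols and the yeast a small thiol, so I could end up promoting an artefact as synergy. Among pure compounds, a nearly silent thiol at twofold excess can double a phenol's FRAP response, or almost quintuple it. The mechanism is uncertain, and exceeding what simple recycling allows wouldn't make my result biological.

For these extracts, bias is a suspicion that needs testing. I'll repeat the comparison at several ratios with CUPRAC, matching final concentrations alone and mixed, and reading at 450 nm after 30 minutes. Pure mixtures add up within about 5% there. If mine do too, I'll attribute the excess to FRAP and report the CUPRAC total.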